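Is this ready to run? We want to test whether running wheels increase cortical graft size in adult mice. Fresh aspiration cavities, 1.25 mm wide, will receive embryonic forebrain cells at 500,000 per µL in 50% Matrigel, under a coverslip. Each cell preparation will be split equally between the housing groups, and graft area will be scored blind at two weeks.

Variation between cell preparations is the obvious objection, but splitting each between groups covers it. What remains is a structure-forming step run at one strong setting. More forceful assembly can give a structure less suited to its next job. Certain peptide fibres, for instance, polymerise worse under light when forced to gel, probably because their molecules pack unsuitably.

Your firm Matrigel could similarly make a worse graft. Even 25–33% can give inconsistent sizes and gaps against the host, so I suspect 50% would add scatter that hides an exercise effect.

Pilot first, particularly as reports from different labs conflict. Centre on one part Matrigel to four parts medium, which can set in these packed cavities despite containing only about 2 mg/mL protein. Include 1:3 and 1:5, allow 10–30 minutes before sealing, and adopt the ratio giving the most uniform, gap-free grafts at two weeks.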